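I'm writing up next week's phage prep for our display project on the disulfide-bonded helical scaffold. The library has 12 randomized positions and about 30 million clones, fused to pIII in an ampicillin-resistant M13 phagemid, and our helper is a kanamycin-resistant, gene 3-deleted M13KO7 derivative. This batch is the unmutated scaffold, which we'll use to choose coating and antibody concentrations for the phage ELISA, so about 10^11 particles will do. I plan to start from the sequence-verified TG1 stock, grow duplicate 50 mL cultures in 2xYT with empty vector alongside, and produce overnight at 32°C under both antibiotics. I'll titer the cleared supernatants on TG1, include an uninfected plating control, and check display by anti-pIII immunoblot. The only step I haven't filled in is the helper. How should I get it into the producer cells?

A gene 3 deletion doesn't by itself prevent you from adding the helper by infection. Helpers of this kind are normally grown in a strain that supplies pIII, so the particles can enter TG1 through the F pilus even though their genomes cannot make more of the protein. You shouldn't count on the helper spreading through the culture afterward, but an excess at the outset takes care of that. Transforming helper DNA would add work with no clear benefit for this batch.

The deletion does make your phagemid the only source of pIII. Its expression needs to be low before infection, because pIII in the cell interferes with incoming phage, and then active during production. With the usual lac promoter, growth in glucose followed by its removal handles both. Your TG1 titer also depends on the fusion containing full-length pIII, since a truncated version would have no helper protein to supply the entry domains. For the same reason, an empty vector that makes no pIII could titer very poorly without anything having gone wrong with the helper step.

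I expect multivalent display, which will strengthen the ELISA signal, but that is appropriate if the library will use the same helper. The 30 million clones place no demand on this prep, because you are growing a single sequence and cannot lose diversity. The scaffold's disulfides should form in the periplasm, and 32°C is reasonable. Even allowing for lower yields with this helper, you need only about 2 × 10^9 particles per mL from one flask, which I am fairly confident you will reach, although the infectious titer may understate it.

So use ordinary infection. Grow the cells at 37°C in 2xYT with ampicillin and 2% glucose to an OD600 of about 0.5, then add 10 to 20 helper particles per cell. Leave them at 37°C for 30 minutes without shaking, and shake for another 30 to 45 minutes so that kanamycin resistance can develop. Pellet, resuspend in 50 mL of glucose-free 2xYT with both antibiotics, and produce overnight at 32°C as planned.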